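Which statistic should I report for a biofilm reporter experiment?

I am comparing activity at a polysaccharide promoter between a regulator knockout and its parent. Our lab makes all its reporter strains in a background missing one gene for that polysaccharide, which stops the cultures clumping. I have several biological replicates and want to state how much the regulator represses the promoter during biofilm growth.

Most people would divide knockout by parent and assume the shared deletion cancels. That fails if the mutations interact, which can turn almost no effect into roughly twofold repression, however many replicates you run.

Rebuild the pair with all matrix genes intact, grow it under your biofilm conditions, disperse thoroughly, and report that ratio with its confidence interval. Run your present pair alongside, and test the interaction by two-way ANOVA on log activity. Evidence on how often this happens is thin, so let that comparison settle it for your organism.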